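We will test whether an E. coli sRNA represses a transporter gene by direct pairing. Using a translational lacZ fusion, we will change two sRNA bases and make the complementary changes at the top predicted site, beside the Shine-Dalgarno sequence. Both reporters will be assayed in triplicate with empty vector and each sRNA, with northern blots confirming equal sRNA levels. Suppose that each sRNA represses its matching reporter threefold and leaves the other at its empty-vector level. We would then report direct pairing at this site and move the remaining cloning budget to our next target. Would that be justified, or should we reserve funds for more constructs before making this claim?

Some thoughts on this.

The claim rests on whether anything other than pairing could produce this reciprocal pattern. An indirect effect, through another regulator or competition for Hfq, could explain repression by the wild-type sRNA. It would not readily explain why two reporter changes abolish that repression, or why the mutant sRNA represses only the reporter carrying its complement.

The site lies beside the Shine-Dalgarno sequence, so the reporter mutations might change translation or folding on their own. However, each reporter is compared with its own empty-vector baseline. A crippled reporter could appear unresponsive simply because its activity sits at background, but measurable threefold repression by the matching sRNA shows that each has room to fall. Likewise, an unstable or misfolded sRNA could appear inactive despite a real site, but the northern blots show equal abundance, and each sRNA works on its own partner.

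A second binding site could mask the effect of mutating the first, and a long duplex could tolerate two mismatches. Either would leave repression in the mismatched combinations, whereas the supposed result shows none. Threefold effects should also be easy to resolve in triplicate lacZ assays with ordinary scatter.

What remains open lies outside the proposed claim. The experiment does not define the full length of the duplex, distinguish blocked initiation from faster mRNA decay, or measure the strength of regulation at native sRNA levels. None of those is needed to show that these bases pair.

The conclusion would be justified with high confidence. Report that the sRNA represses the fusion by direct pairing at this site, and move the remaining cloning budget to the next target.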